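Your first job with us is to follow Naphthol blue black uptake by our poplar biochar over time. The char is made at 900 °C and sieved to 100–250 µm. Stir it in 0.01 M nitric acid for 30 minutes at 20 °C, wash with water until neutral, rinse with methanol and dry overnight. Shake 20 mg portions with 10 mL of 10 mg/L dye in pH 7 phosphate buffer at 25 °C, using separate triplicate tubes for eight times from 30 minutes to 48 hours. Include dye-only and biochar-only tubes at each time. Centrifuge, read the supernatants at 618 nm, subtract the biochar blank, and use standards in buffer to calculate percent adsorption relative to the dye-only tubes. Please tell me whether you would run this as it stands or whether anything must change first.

The first thing to settle is whether the dye meets the same solution in every tube. Char made at 900 °C carries alkaline ash, which could raise the pH and alter both uptake and colour. Your acid wash, washing to neutrality and phosphate buffer deal with that. Nitric acid can oxidize carbon, but 0.01 M for half an hour at 20 °C should do little beyond dissolving minerals. Methanol could occupy pores, but overnight drying should remove most of it, and traces will disperse into 10 mL of water.

Next I would ask whether the dye could disappear too quickly to give a curve. Each tube holds 0.1 mg, so complete removal needs only 5 mg per gram of char. That is a modest loading, but this is a bulky, doubly sulfonated anion entering grains 100 to 250 µm across. It will be excluded from the finest pores and must diffuse into the others, so sampling from 30 minutes to 48 hours is a sensible window. Phosphate may compete for some sites, but it does so equally throughout and is simply part of your stated conditions.

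Could absorbance change without uptake? Dye that sticks to the tube or fades in buffer will also do so in the dye-only controls. Two days of shaking may release fines that survive centrifugation, but the biochar-only tubes get the same treatment and are subtracted at each time. The carbon could in principle reduce the azo bonds, but you add no reductant, and in aerated neutral buffer there is little reason to expect that to rival adsorption. Separate tubes also mean that sampling never changes the ratio of solid to liquid, and 10 mg/L should read comfortably at 618 nm against standards in the same buffer.

None of these concerns justifies a change. I cannot say how much dye your char will take up, but I am confident the design will measure it, and I would run it as it stands.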